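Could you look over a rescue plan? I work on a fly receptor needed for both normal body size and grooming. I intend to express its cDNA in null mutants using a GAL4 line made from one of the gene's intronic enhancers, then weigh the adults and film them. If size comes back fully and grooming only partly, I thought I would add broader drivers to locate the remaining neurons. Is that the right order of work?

Put one cross ahead of that search, because a driver made from a gene's own enhancer can cause a defect you are trying to rescue. The Lgr3 fragment R18A01 does this. Drivers carrying it impair larval glue spreading with no effector present, so rescued mutants regain normal puparium shape while their behavior stays deficient. Whether your enhancer does anything similar is an open question, and checking costs one extra genotype.

Cross driver heterozygotes to your background stock, with the receptor gene intact and no UAS transgene. Raise carriers and noncarriers together, then compare weight and grooming separately. Grooming matters most, since normal weight cannot clear the driver of a behavioral effect.

If carriers groom like their siblings, go on to cell coverage, dose and timing. If they groom worse, adding a broader driver would leave the cause in the fly. In that case, remove your original construct, choose an unrelated enhancer active in the same candidate neurons, confirm that it is harmless alone, and repeat the rescue before seeking more cells.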